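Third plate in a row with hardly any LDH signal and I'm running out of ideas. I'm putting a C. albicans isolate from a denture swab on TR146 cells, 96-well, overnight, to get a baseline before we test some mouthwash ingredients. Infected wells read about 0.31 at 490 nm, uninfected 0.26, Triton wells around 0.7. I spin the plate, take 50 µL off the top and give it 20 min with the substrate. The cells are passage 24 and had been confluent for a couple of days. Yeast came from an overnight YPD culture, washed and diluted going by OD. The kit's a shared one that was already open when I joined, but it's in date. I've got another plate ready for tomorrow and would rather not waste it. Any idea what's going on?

My best bet is that your isolate does little damage, as many clinical isolates do, but your Triton signal is also too low. I'd want it above 1 and at least five times the uninfected reading, so check the assay today.

- Serum contains LDH and could explain the background. Read medium alone, and if it's near 0.26, that's your culprit. Infect in serum-free DMEM, ideally without phenol red.
- The substrate may have deteriorated, since it lasts only weeks once reconstituted. Compare it with fresh reagent, using the kit's positive control or lysed spare cells.
- Lysis may be incomplete in a dense monolayer. Use 1% Triton for 30 to 45 minutes, mix, and confirm under the microscope.

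Tomorrow, count the yeast with a haemocytometer and add 20,000 or 100,000 per well in triplicate, with SC5314 alongside if you can borrow it today. Include medium-only, uninfected and Triton wells. Give it a full 24 hours at 37 °C in 5% CO2, check for hyphae, and develop for 30 minutes in the dark.

If SC5314 causes damage and your isolate doesn't despite good hyphae, the result is probably real, and SC5314 is the better baseline for your mouthwash tests. If yours stays mostly yeast, first compare serum-free RPMI-1640, with its own controls. Vaginal isolates often filament poorly in DMEM, though that may not hold for oral ones. If neither strain causes damage despite good hyphae and a strong Triton signal, thaw younger cells. If the kit fails today's check, feed the plate and hold it a day for fresh reagent.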